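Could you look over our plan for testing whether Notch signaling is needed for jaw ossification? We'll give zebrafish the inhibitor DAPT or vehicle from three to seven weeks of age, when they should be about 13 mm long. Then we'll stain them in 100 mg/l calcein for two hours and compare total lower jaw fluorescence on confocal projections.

First, image a few stained seven-week fish from each group from below and sideways, looking for glowing discs or rows in the skin. These are breeding tubercles, whose caps take up calcein. Notch inhibition reduces or abolishes stained tubercles in some juveniles, so a dimmer whole jaw could mimic poor ossification.

If they glow, measure with and without them. If that changes the answer, try excluding them by depth. Find the boundary between skin and bone in each stack's orthogonal views, mask the epidermis before projecting, and compare background-subtracted intensity in the same anatomical bone region.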